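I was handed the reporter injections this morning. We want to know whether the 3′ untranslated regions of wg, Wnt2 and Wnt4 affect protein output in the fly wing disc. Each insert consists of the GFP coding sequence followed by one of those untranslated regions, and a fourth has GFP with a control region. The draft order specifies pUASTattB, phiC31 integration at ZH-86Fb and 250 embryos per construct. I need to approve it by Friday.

Those gene names make me pause. Untagged Wg, Wnt2 and Wnt4 in pUASTattB can kill injected animals with no Gal4 present, probably because basal hsp70 activity makes enough secreted ligand to disturb development. Labs' experience is mixed, with Wg sometimes giving good lines, but for those proteins I would request a gypsy-insulated backbone at the outset.

That problem needs a potent product, though, and the only protein my inserts encode is GFP. The Wnt genes contribute untranslated sequence alone. Any leak will make a little fluorescent protein and no ligand, so the standard vector is suitable.

I will approve the order as drafted, with all four constructs in pUASTattB at ZH-86Fb and 250 embryos each. Sharing a backbone and site keeps the fluorescence comparable. As with any injection, I will check how the batch went by recording larvae, pupae, fertile adults and founders beside the control. Once the stocks are established, I will look at the homozygotes, cross them to the wing driver and image the discs.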